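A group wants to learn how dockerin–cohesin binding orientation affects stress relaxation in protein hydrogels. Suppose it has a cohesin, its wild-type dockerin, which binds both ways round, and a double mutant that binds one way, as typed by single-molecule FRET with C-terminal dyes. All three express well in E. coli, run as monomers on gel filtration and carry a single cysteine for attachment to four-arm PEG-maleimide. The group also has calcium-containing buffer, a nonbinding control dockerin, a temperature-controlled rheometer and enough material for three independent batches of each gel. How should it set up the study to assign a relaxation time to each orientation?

The tempting design treats the mutant gel as one orientation and assigns whatever else appears in the wild-type gel to the other. That subtraction is unsafe, because relaxation depends on network connectivity and rebinding as well as bond lifetime, so two bond populations can merge into one broad decay. The mutations may also alter the stability of the orientation they preserve.

The orientation labels carry their own risk. A C-terminal dye reports position, but it also adds bulk and charge where the dockerin's two ends pack together, and could favor one of two nearly equivalent binding modes. In the gel, that dye is absent and a PEG arm is present. A mutant that binds one way during FRET might therefore bind both ways in the network. Such a shift is far from certain, but rheology could not reveal it.

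Other components are less troubling. Calcium stabilizes the dockerin fold and thereby affects lifetime, but a common buffer holds that constant. Single cysteines and monomeric proteins make unintended crosslinks unlikely, and the nonbinding control would expose any network formed by PEG or aggregation alone.

The group should make the complementary mutant, with the equivalent substitutions in the other dockerin repeat, and retype both mutants and wild type as PEG conjugates, placing the dyes away from the termini and binding faces through separate labeling chemistry. If the mutants prove oppositely locked, it should measure small-strain relaxation in three batches of each gel at matched concentration, stoichiometry, calcium and temperature. Each time can then be reported for that orientation in its mutant background, with wild type serving as a consistency check. Any variant that still binds both ways yields only a mixed relaxation time.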